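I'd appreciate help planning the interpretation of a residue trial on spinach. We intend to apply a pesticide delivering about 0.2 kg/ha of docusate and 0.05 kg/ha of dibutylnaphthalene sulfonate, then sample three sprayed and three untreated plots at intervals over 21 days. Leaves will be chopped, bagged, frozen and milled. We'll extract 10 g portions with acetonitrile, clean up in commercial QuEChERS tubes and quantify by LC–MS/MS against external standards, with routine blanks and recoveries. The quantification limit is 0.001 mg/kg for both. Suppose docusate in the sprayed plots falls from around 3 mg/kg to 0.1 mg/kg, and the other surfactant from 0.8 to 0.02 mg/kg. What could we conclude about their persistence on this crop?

If this trial gave a wrong answer despite clean blanks and good recoveries, the likeliest unseen step would lie between picking and extraction. Spikes added at extraction cannot reveal losses in the bag or freezer, and docusate is an ester that enzymes in chopped leaves might hydrolyse. However, both compounds are involatile salts, the aromatic sulfonate is chemically robust, and freezing slows hydrolysis greatly. A similar fractional loss from every sample would also leave the decline rate unchanged. To create this trend, late samples would have to lose some thirty times more of their residue proportionally, although they will probably be stored for less time.

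Surfactant contamination from detergents, tubes or the instrument is another possibility, since it could mimic a persistent tail. Yet the final residues are 100 and 20 times the quantification limit, and untreated leaves pass through the same bags, mill and tubes. Background large enough to matter should be obvious in those controls, and would be unlikely to select only sprayed samples.

Growth also lowers concentration without removing any compound. Spinach might gain roughly two to five times its mass in three weeks, which would contribute appreciably but could not explain falls of 30-fold and 40-fold. Recording harvested mass per unit area would separate this contribution.

The results would therefore support real, substantial dissipation of both surfactants, with concentrations falling by about 97% and measurable residues remaining at day 21. If the intermediate samples fit first-order decline over that period, the half-lives would be roughly 4.3 days for docusate and 3.9 days for dibutylnaphthalene sulfonate, too close to rank. These are field dissipation half-lives for this crop and weather, combining growth, wash-off and breakdown, and they indicate limited persistence of the parent compounds on the leaves.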